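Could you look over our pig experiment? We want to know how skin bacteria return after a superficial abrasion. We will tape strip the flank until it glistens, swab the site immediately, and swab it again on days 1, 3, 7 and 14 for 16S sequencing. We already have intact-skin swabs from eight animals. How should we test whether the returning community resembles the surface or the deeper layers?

Glistening means that the stratum corneum is essentially gone, and most of the bacteria with it. Your immediate swab will probably fail or mostly reflect contaminants, making later samples look falsely distant from the deep community.

Choose reference depth separately from injury depth. On human upper buttock, about 10 strips leave enough bacterial DNA to sequence, while about 15 leave it undetectable. Results vary between labs and may not transfer to pigs, so calibrate first.

1. Run 16S qPCR after 0, 5, 10 and 15 strips on separate patches. The deepest level reliably above air-exposed blank swabs is your deep reference.
2. On day 0, prepare separate intact, intermediate and deep reference patches on one flank. Swab each once, immediately, and confirm that it exceeds the blanks.
3. On the opposite flank, wound four patches without swabbing them. Sample a new one at each visit.
4. Calculate weighted UniFrac distances from each follow-up to that pig's own surface and deep baselines, and report both trajectories.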